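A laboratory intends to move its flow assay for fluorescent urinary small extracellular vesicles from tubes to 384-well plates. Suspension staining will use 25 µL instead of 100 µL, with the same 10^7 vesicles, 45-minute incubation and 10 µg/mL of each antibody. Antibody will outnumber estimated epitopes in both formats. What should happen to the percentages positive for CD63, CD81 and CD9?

Model answer: Miniaturising at constant particle number changes two things together: the particles become more crowded, and each has less probe available. Labelling can suffer in such a move despite a calculated excess, and it needn't suffer equally for all targets.

Here crowding rises fourfold and antibody per vesicle falls fourfold, so unchanged percentages can't be assumed. CD63 is the first suspect. In melanoma vesicles, this change can reduce its positive percentage to about a quarter, while CD81 and CD9 stay put. As the cause is unknown, neither that size nor that pattern is assured for urine or other clones. If the loss occurs, donors measured on plates will falsely appear CD63-poor beside those measured in tubes.

Before switching, the laboratory should split one urine vesicle pool and test every marker at both volumes, with 2.5 × 10^6 to 10^7 vesicles and 2.5–20 µg/mL antibody, using isotypes at each dose. Doubling concentration alone may not repair a shortfall. A promising plate condition is 2.5 × 10^6 vesicles in 25 µL, which preserves the original proportions, but it should be adopted only if its percentage matches the larger reaction.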